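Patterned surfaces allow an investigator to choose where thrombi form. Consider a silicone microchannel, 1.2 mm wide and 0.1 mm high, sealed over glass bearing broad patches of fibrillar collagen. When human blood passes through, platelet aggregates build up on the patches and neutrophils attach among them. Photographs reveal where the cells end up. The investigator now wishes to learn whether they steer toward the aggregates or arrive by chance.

Steering must be observed during continuous perfusion with whole blood. It may seem sufficient to prepare the aggregates and then study them in clear buffer, but a finished thrombus does not sustain the response. Once blood is removed or brought to rest, healthy neutrophils crawl more slowly and cease to favor the upstream direction. The likely reason is that growing thrombi shed attractants, which flow draws into trails. The attractant remains unidentified.

In practice, fresh hirudinated blood is labeled directly and delivered at a wall shear rate γ of 100 s⁻¹. The relation Q = γwh²/6, where w is width and h is height, gives 12 µL/min here. Ten minutes of growth followed by twenty of filming therefore consumes 0.36 mL, plus dead volume.

Changing geometry is handled by segmenting the aggregates at successive times. Steering appears as an excess of upstream crawling steps, together with shorter distances to aggregates than those of random tracks matched in number, length and speed. A separate channel with the flow stopped provides a negative control.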